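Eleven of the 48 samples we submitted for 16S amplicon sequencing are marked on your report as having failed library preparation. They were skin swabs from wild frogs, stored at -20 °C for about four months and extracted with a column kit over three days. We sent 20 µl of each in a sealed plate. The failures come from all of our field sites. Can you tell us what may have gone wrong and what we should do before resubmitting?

The likeliest cause is too little bacterial DNA, which is common with frog swabs. Your storage is unlikely to be responsible.

1. Low biomass is best checked by 16S qPCR, since total DNA includes frog DNA. Concentrate weak extracts or ask us about extra PCR cycles.
2. Inhibitors from skin secretions or soil are likely if a 1:10 dilution amplifies better than neat extract. Dilute or bead-clean those samples.
3. An extraction problem, such as ethanol carryover, is likely if failures cluster on one day. Clean up those extracts.
4. Evaporation is possible if failures sit along the plate edges. Send fresh aliquots, firmly sealed.

Test all eleven neat and diluted, alongside two successful samples, and resubmit those that amplify with your extraction blanks. Otherwise, extract any spare swabs with bead beating and a smaller elution volume.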